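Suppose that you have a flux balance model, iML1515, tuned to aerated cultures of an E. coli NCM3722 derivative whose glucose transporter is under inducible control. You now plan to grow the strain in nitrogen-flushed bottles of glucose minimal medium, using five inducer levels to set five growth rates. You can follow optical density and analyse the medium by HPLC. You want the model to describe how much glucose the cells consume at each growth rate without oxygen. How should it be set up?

Closing oxygen uptake is only the first step, because the model still carries an ATP maintenance demand fitted in air. That demand is a straight line:

M = aμ + b

Here μ is growth rate, a is growth-associated maintenance and b is non-growth-associated maintenance. M is a residual, absorbing whatever ATP the model makes beyond its explicit costs, so it need not carry over between conditions.

For NCM3722 derivatives in this system, M climbs to roughly 70 mmol ATP/gDW/h in fast aerobic growth. Without oxygen it is about 20 and almost flat. The gap is widest in fast growth, where the aerobic line makes the model ferment too much glucose. Results on this gap differ between laboratories, so begin with a test.

1. Measure growth rate, glucose uptake and succinate secretion in a fast-growing anaerobic culture.
2. Close oxygen uptake in the model, fix growth and succinate at their measured values, and minimise glucose uptake with your existing a and b.
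3. If prediction and measurement agree within error, keep those parameters for that condition. If they disagree, continue.
4. Measure the same three rates at all five inducer levels.
5. Repeat the minimisation for each level, adjusting a and b until the predicted uptakes best match the measured ones. The slope a is set in the biomass reaction, and the intercept b is the lower bound of the ATP maintenance reaction.

Let a and b move independently. Multiplying both by one factor preserves the shape of the aerobic line and cannot turn a rising line into a flat one at 20.

Cells may respire less efficiently than the model assumes, or they may spend surplus ATP on futile cycles. Neither explanation is established, but the refit works under both. Wherever the aerobic values fail the test, use the anaerobic slope and intercept.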